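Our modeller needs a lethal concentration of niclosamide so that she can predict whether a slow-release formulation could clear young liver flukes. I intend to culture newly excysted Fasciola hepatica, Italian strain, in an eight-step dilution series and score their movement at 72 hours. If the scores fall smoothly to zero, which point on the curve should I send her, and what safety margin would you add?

Most people would multiply the concentration that halves movement by ten. But even at about a thousand times that concentration, niclosamide leaves most of these juveniles staining alive after three days.

After scoring, wash the same flukes and incubate them with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide (20 minutes, 37°C, dark). Confirm that solvent controls turn green, meaning viable, and deliberately killed controls red, meaning dead. Derive lethality only from red-only counts exceeding solvent levels across replicates. If killing is insufficient, send her "lethal concentration not reached", and label your curve motility inhibition.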